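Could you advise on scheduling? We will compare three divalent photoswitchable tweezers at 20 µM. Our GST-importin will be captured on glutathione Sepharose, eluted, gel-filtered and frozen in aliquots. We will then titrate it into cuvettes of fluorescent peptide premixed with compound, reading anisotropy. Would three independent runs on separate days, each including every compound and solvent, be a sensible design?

Repeats cannot remove a systematic loss, so I first looked at the resin. Supports with plenty of surface can withdraw dilute molecules from a reaction. In pull-downs, glutathione Sepharose does this to many such tweezers, making real inhibitors seem inactive on every repeat.

But compound and resin have to meet for that to happen. Your Sepharose is left behind during purification, before any tweezer is added, so it cannot bias the comparison.

Book the three days as planned. Keep preincubation times equal, fit each titration, and divide each apparent KD by that day's solvent value. Then compare those ratios and their uncertainty across runs.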